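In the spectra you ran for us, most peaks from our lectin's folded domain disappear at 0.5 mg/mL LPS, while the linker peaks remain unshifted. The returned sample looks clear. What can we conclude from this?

The likeliest conclusion is that your lectin binds LPS through its folded domain. LPS forms large aggregates at this concentration, so a bound domain tumbles too slowly to give visible peaks, and exchange may add broadening. The linker stays mobile and is probably not a main contact.

This does not locate the binding site or give an affinity, because the whole domain broadens wherever contact occurs. Nor does it yet prove sugar recognition. A clear sample argues against gross precipitation but can still contain soluble aggregates. Unfolding is unlikely unless new peaks have appeared around 8 to 8.5 ppm.

The best next experiment is to add a known sugar ligand to the same sample, at about 20 to 50 mM for a monosaccharide, keeping the pH constant. If the peaks return, and a nonbinding sugar has no effect in a parallel sample, that supports reversible binding through the carbohydrate site. Keep calcium present if your lectin needs it. No recovery is less informative, since multivalent binding can resist competition, but would raise the possibility of lipid A binding or aggregation.

To map the site, titrate with the soluble core oligosaccharide or O-antigen fragments, released by mild acid hydrolysis. If you only have intact LPS, try 0.01 to 0.2 mg/mL and look for residues that lose intensity earliest.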